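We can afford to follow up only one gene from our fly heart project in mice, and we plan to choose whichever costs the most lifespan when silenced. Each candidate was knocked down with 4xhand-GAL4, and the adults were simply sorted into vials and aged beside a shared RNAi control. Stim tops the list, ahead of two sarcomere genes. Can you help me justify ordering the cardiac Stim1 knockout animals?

Hold the order until you have checked the ranking. Silencing Stim with that driver produces wing damage as well as heart disease, most likely because the wing hearts also express hand. Flies with bad wings may die stuck to the vial. More than half of Stim's apparent deficit could disappear once wings are out of the comparison, which might put another candidate first.

Repeat all three knockdowns and the control. Score the wings on the day adults emerge, and immediately take both off every fly, using the same short CO₂ exposure throughout. Age at least three separate cohorts of roughly 30 per genotype, with unclipped groups beside them. Then rank the genes by how far each clipped knockdown's median lifespan falls below the clipped control's.

Do not just rescale the old list. The roughly 2.5-fold exaggeration has limited support, and only for Stim and Orai.

Make a second ranking with tinC-GAL4, under which wings stay healthy. If Stim leads both lists and contractility agrees, you have a much better case for buying the mice.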